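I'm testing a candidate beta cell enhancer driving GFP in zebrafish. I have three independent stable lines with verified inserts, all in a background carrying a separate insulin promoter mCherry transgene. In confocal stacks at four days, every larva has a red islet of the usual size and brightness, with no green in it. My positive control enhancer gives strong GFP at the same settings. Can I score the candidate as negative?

A dark reporter can come from an enhancer that is silent or from target cells that have vanished or changed identity. That ambiguity matters when GFP is your only view of the cells, and it then calls for an independent marker stain. Your separate mCherry label already shows normal beta cells in the very larvae you scored, so extra staining is unnecessary. Go ahead and report no detectable enhancer activity in mCherry-positive beta cells at four days, giving the number of larvae examined for each line.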